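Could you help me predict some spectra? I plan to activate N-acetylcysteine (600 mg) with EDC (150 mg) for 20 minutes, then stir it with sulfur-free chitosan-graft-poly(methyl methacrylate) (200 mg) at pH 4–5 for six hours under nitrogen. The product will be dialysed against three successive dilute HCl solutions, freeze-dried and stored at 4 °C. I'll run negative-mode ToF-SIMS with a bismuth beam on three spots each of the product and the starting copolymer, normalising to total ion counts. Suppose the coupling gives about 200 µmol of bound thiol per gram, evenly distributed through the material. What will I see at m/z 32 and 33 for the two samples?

Following the sulfur from the flask, most of the N-acetylcysteine never couples, since it is in excess over EDC. Leftover reagent would give the same small fragments as bound material, but it is small and water-soluble, so three dialysis baths should leave little compared with your stated loading. Some bound thiol may oxidise during drying or storage, but disulfides stay in the polymer and still yield sulfur ions.

Your 200 µmol/g corresponds to about 0.64% sulfur by mass, or roughly three in every thousand non-hydrogen atoms. The beam samples only the outer nanometre or two, but with an even distribution that layer contains its share. Sulfur forms negative ions readily, so this is comfortably detectable.

Could the starting copolymer give the same peaks? Airborne sulfur can settle on either sample, but on freshly prepared, covered material it should be a trace, often showing mainly as oxidised fragments at m/z 80 and 97. It would have to approach the product's surface loading to erase the contrast, which is unlikely. Both oxygen-rich polymers will also give some O₂⁻ at 31.990 and weaker HO₂⁻ at 32.998. These lie about 0.018 mass units above the sulfur peaks, requiring a resolving power of roughly 2,000. A bunched bismuth beam normally exceeds that, particularly if you press the freeze-dried material flat and compensate for charging.

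Expect clear S⁻ at 31.972 and SH⁻ at 32.980 from the product, with similar normalised intensities across the three spots, though both will be small fractions of the total counts. The starting copolymer should show only background at those exact masses, with some oxygen-derived signal alongside. That contrast will reflect the incorporated N-acetylcysteine, although these two peaks alone do not measure how much remains as free thiol.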